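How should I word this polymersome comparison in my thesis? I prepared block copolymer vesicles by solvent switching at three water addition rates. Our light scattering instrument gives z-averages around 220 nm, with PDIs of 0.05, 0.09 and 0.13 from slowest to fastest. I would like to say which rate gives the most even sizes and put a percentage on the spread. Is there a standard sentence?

For now, report the z-averages and PDIs and write, "Uniformity and ranking remain to be established." PDI is intensity-weighted and blind to morphology. Even below 0.1 it can conceal a broad population, gaps like yours can reverse, and √PDI is no dependable percentage.

To get one, first check all three samples for mixed shapes by transmission electron microscopy. Then collect small-angle X-ray scattering at about 1% w/w, fit a vesicle model and compare σR/R, the radius standard deviation over its mean. Without X-ray access, measure several hundred vesicles per sample, preferably by cryo-electron microscopy.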